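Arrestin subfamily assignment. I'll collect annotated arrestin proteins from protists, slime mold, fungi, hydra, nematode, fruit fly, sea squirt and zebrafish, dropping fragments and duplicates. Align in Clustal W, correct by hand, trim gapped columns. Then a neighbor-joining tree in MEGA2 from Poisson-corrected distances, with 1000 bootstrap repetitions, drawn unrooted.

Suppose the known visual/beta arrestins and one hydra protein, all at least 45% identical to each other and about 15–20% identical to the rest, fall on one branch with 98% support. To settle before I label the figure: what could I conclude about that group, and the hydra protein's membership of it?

I could conclude that the visual/beta arrestins form a distinct, strongly supported group among the sampled sequences, and that the hydra protein belongs to it. I can label the branch "visual/beta arrestins", include the hydra sequence and mark the 98% support.

The bootstrap value means that about 980 of the 1000 resampled alignments recovered the split between these proteins and everything else. The identities agree: the hydra protein shares at least 45% with every known member, but only 15–20% with the outsiders.

Might the branch be an artefact of neighbor-joining? The method can misplace highly divergent sequences, particularly with a simple Poisson correction, and bootstrapping would not expose a consistent bias. That matters when long branches are drawn together or competing groupings differ only slightly in distance. Here the members are joined by substantial similarity. Their Poisson distances are at most about 0.8 substitutions per site, against roughly 1.6–1.9 to the rest. Another method might rearrange the deep branches among the outsiders, but is very unlikely to dissolve so clear a division or move hydra across it.

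Because the tree is unrooted, the legend will describe a supported split without claiming which subfamily came first. The assignment is to the visual/beta subfamily as a whole, so I will label the hydra protein as a member of that subfamily, which implies that the group was present before cnidarians and bilaterians diverged.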